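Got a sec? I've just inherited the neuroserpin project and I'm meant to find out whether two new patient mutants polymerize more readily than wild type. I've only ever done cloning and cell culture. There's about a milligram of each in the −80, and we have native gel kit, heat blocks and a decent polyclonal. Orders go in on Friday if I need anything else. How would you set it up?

I'd heat both mutants alongside wild type and follow monomer loss on native gels. You probably have almost everything you need.

1. Thaw on ice, spin for 10 minutes at full speed and measure the concentrations. Freeze the spare protein in single-use aliquots.

2. Run some of each unheated. You want mostly monomer, since existing polymer will confuse the comparison. If a stock is already laddered, clean it up by size exclusion.

3. Dilute all three to 0.4 mg/ml in the same buffer, such as PBS at pH 7.4. Match them carefully, because polymerization depends on concentration.

4. Make one 10 µl tube per time point and incubate at 45°C for 0, 0.5, 1, 2, 4, 8 and 24 hours. That uses under 30 µg of each. A PCR machine with a heated lid will stop these small volumes drying out.

5. Move each tube to ice and add native loading buffer, with no SDS, reducing agent or boiling.

6. Load 2 to 4 µg per lane on a 7.5% native gel, run it cold at about 100 V and stain with Coomassie. Include wild type on each gel.

7. Plot monomer intensity relative to time zero and compare half-times over three independent runs. Monomer is easier to quantify than the ladder, but check that a ladder appears, because neuroserpin can also become latent or precipitate.

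If the mutants are gone by the first time point, drop to 37°C, which is worth running anyway for its relevance to patients. If little happens, try 50 to 55°C. Keep the polyclonal for a native western if the bands are faint.

If a mutant matches wild type, repeat both with and without 30% Ficoll before calling it normal. Crowding, as inside cells, favours self-association and may expose a defect that dilute buffer hides, though that isn't certain for neuroserpin. Mix one volume of 1.6 mg/ml protein with three of 40% (w/v) Ficoll in PBS, and equalize Ficoll across samples before loading.

Should the stocks prove unusable, transfect COS-7 cells and blot native gels of lysate and medium, looking for retained polymer and reduced secretion.

For Friday, order Ficoll 70 and check you have gels, native buffers and stain. Also search the freezer for S49P or S52R protein, as either makes a good positive control.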